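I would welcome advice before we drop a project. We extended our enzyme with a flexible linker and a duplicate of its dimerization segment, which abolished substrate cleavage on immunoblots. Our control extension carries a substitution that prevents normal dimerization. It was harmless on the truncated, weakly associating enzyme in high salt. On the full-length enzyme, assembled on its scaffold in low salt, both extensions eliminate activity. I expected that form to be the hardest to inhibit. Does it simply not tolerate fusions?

Keep the project, because your control may still be binding. The substitution normally spoils both halves of an interface, whereas your extension meets an undamaged half and cannot diffuse away. And because it imitates a partner subunit, conditions that favor partner binding may tighten its hold too. Its harmlessness on the truncated enzyme therefore does not carry over.

First, shuffle the segment so that its key contacts fall out of register, preserving the amino acid composition and linker. Then run this construct beside the unfused enzyme and both existing fusions. Use equal concentrations of full-length protein, on the scaffold, in low salt, and replicate the blots.

If the shuffled version matches unfused enzyme, your block is specific, and the point mutant is probably a weakened competitor. If it inhibits, try a second shuffle and the bare linker to separate accidental binding from fusion damage.

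This advice rests on sparse evidence, and blots only let you infer binding. You also changed length, salt and activation together, so vary them separately before blaming any one.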